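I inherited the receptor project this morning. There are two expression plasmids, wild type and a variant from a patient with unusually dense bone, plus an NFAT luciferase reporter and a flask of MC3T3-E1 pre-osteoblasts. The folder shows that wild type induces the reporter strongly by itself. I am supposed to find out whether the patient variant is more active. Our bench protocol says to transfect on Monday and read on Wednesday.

A reporter response has a ceiling, and two overexpressed proteins that both reach it look alike however much their potency differs. My wild type is already strong, so within a day it could catch up with a variant three times as active. Wednesday could give me a false negative. My instinct is to allow time for trafficking and calcium signaling, but membrane proteins can drive reporters within hours.

I will therefore add the mix at eight and lyse at five, with 100 ng of effector and 100 ng of reporter per well of a 24-well plate. A second plate, read at 24 hours, will get effector doubling from about 6 ng until the signal levels off, with reporter fixed and neutral plasmid equalizing total DNA.

For each condition separately, I need signal over neutral control, then variant induction over wild-type induction. I will trust conditions where both are above background, still climbing and equally abundant by immunoblot. Nine hours has only narrow support, so a barely detectable signal will send me somewhat later.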